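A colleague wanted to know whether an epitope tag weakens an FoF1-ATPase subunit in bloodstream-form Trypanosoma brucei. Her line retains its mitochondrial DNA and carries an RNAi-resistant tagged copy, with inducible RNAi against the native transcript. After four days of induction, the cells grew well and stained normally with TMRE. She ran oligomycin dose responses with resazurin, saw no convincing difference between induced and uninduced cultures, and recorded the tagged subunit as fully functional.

That conclusion needs a more sensitive test. This enzyme has so much spare capacity that growth and TMRE can survive the loss of most of a subunit. Oligomycin also discriminates poorly, since even strong depletion may lower its EC50 only about twofold.

She should repeat the assay with carboxyatractyloside, which blocks the ADP/ATP carrier supplying the enzyme. Strong depletion can lower this EC50 tenfold or more. The evidence comes from very few knockdowns, so she should first compare both drugs on a viable OSCP knockdown and parental cells, with and without inducer.

She should then plate induced and uninduced cells together, each with drug-free controls, across ten threefold-spaced doses. The top dose may need to be millimolar, so solubility needs checking. The shift is EC50(uninduced)/EC50(induced), judged against the scatter of parental log ratios.

A clear shift would call for blue native immunoblots, a carrier blot and a safranin O assay of ATP-driven polarization in permeabilized cells before blaming the tag. An absent shift would be reassuring, although mild defects could remain.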